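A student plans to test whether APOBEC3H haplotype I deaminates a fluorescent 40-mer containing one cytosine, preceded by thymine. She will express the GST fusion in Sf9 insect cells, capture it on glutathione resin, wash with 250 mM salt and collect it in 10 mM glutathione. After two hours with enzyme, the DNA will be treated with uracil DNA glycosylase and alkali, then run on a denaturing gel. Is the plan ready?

Begin by asking what happens to the enzyme before it meets its substrate. Here it is removed from a support, and its activity is measured only afterwards. A fragile protein can stop working during such a transfer, and a test made at the end cannot distinguish activity that was lost from activity that never existed.

The transfer in this plan is glutathione elution. If it inactivates the fusion, the gel will show only uncut DNA, and the student will wrongly record that haplotype I cannot deaminate her substrate.

This particular fusion from insect cells can indeed be clearly active on resin yet undetectable once eluted. The observation is unquantified and its cause unknown, but it means that an inactive eluate is no evidence of an inactive enzyme. She should omit elution and assay the freshly washed beads.

To do so, she makes a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. She immediately mixes 18 µL with 2 µL of 1 µM oligonucleotide and keeps it suspended for two hours at 37°C, alongside beads carrying the inactive E56A mutant. She then pellets the resin and processes the supernatant as planned.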